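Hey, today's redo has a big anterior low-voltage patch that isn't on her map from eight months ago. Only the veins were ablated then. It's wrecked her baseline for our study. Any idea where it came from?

I'd suspect a mapping difference first, since vein isolation alone shouldn't scar the anterior wall. In order of likelihood:

1. The rhythm or setup differed. AF, faster pacing or another wavefront direction can lower voltage, so match the original rhythm, rate, catheter, filters and thresholds. If the patch disappears at slow rates, remap pacing at 250 ms, if tolerated. Its return suggests rate-dependent tissue rather than artefact, though this is less certain after ablation.
2. Contact was poor. Resample with a contact force catheter at 5 to 10 g or more.
3. It's real scar, previously missed or since progressed. Check the old map for interpolation there, and the lesion log for stray applications. Fractionation, slow conduction and failure to capture support scar.

If she's off the table, compare raw electrograms at matching sites. If it's real, keep today's map as her redo baseline, flag the change, and tell the operator, since anterior scar can support perimitral flutter.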